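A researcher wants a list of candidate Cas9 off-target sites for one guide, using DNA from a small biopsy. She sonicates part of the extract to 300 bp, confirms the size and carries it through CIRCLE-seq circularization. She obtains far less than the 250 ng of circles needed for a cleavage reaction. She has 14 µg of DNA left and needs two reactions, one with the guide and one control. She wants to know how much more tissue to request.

**1. Does her result show that she needs more tissue?**

It does not. Scaling up from her first attempt assumes that recovery is fixed, yet it can depend heavily on how the DNA is fragmented. The standard sonication protocol returns about 1% of its input as circles, sometimes much less. Enzymatic fragmentation can return several percent, so she should try that first.

Correct fragment size is no guarantee of yield. A fragment survives only with adapters on both ends, so halving ligation efficiency leaves a quarter as many. Sonication may leave ends that ligate poorly, although this explanation is untested.

**2. How should she prepare the next batch?**

She should put 3.5–4 µg in buffer without EDTA, which inhibits fragmentation enzymes. After a short time course on spare DNA extracted the same way, she digests the sample to an average of 300 bp, for example with KAPA HyperPlus. She end-repairs, A-tails and ligates the uracil-containing stem-loop adapter, then removes incompletely ligated molecules with lambda exonuclease and exonuclease I. Finally, she treats with USER enzyme and polynucleotide kinase, circularizes at 5 ng/µL and removes linear DNA with Plasmid-Safe DNase.

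**3. How does she decide whether she has enough, and what follows?**

Evidence for the gain is thin, so she relies on her own pilot:

Recovery = circle mass ÷ input mass.

Required input = 250 ng × reactions, including controls ÷ recovery.

If recovery were 5%, two reactions would take 10 µg. She requests tissue only if the requirement exceeds her supply.

She then cleaves 250 ng in 100 µL with 90 nM each of Cas9 and guide, prepares the library and sequences it. The intended target should rank near the top, and the site consensus should match the guide and PAM. She inspects unusual reads, since enzymatic fragmentation occasionally joins nearby sequences from opposite strands, and confirms candidates by amplicon sequencing against wild-type controls, expecting background near 0.1%.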